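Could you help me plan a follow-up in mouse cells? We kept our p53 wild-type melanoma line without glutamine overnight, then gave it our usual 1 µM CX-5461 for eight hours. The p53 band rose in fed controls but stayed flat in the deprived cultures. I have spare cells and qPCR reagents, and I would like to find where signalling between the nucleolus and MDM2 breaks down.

First establish that the drug works in that medium. Without glutamine, 1 µM can fail even to lower pre-rRNA, leaving p53 flat although uL5 and uL18 are still made.

Precondition for 16 hours with or without 4 mM glutamine, then give vehicle, 1, 3 or 10 µM for eight hours. Measure p53 and pre-rRNA, using mouse 5′ external transcribed spacer primers, against each medium's vehicle. Take the lowest dose that moves both. About 10 µM can work in colorectal cells, but yours may differ. Look downstream only if pre-rRNA falls while p53 stays flat.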